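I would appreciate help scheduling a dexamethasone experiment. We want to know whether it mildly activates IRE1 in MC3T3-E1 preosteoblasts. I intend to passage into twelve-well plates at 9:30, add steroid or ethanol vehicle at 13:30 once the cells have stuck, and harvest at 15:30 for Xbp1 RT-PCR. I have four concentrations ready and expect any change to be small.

Treating once cells attach is common practice, but it puts your harvest on the six-hour peak of splicing that passaging itself causes in this line. That background could mask a small steroid effect, and subtracting vehicle is unreliable because splicing can saturate. The response follows spreading, so skipping trypsin will not help. Seed by 13:30 the previous day, allowing a full 24 hours for splicing to return to baseline before dosing. Keep the wells subconfluent, harvest them together, and confirm that vehicle wells resemble a culture undisturbed for about 48 hours.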